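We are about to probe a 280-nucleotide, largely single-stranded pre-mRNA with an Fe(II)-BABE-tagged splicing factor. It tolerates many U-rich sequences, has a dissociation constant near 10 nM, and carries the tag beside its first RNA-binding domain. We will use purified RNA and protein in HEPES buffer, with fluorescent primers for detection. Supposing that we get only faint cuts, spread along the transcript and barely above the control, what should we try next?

Consider how many places your factor has to sit. Purification removes everything that normally competes for a target, leaving a tolerant binder free to sample second-rate sites. Its signal then comes from many positions, and the preferred ones stand out poorly.

In your tubes, any exposed stretch with a few uridines could recruit the cutter. Stronger cleavage chemistry would intensify those cuts too, and you could end up discarding a perfectly good tagging position.

I would next make the reaction less pure. A little nuclear extract can improve contrast while preserving the cleavage pattern, probably because its RNA-binding proteins mask poor sites well enough to make up for the radicals it absorbs. This has little testing behind it, so I can't promise how much you will gain.

Use 9% splicing-competent extract, supplemented with 1 mM ATP and 20 mM creatine phosphate. Don't substitute reticulocyte lysate, whose catalase destroys the peroxide. With RNA at 0.1 µM, try 0.9 and 1.2 µM conjugate, because a dose that saturates purified RNA may fall short in extract, even at your affinity. Allow 30–45 minutes at 30°C before chilling and cleaving. Measure each band against mock-conjugated cysteine-free protein in the same extract, and adopt the change if the ratios consistently beat those from buffer alone.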